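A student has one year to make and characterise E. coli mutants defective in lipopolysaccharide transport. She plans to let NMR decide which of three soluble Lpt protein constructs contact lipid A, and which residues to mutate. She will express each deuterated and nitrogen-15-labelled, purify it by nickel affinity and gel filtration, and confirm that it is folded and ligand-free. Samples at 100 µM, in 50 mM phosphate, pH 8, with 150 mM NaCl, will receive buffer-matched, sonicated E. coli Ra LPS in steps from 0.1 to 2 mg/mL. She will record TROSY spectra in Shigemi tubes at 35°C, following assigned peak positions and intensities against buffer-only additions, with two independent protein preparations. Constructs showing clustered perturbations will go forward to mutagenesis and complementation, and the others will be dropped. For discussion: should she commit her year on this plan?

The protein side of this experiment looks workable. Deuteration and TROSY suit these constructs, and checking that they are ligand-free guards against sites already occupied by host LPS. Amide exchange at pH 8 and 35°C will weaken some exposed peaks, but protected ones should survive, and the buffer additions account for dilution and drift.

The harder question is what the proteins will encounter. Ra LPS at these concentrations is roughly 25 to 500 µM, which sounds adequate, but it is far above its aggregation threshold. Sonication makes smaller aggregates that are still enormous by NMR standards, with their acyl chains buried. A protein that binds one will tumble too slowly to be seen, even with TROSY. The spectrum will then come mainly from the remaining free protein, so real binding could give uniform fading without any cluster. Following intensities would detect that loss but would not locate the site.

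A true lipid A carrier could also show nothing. Does her choice of LPS make that more likely? Ra lacks the hydrophilic O-antigen and disperses poorly, so the accessible concentration may be far below what she adds. If she changed nothing, she could see spectra that overlay the buffer controls all the way to 2 mg/mL, in both preparations. With folded protein and a nominal fivefold excess of ligand, she would read that as convincing evidence against lipid A contact, and might discard all three constructs.

First principles cannot say whether another form would do better, since smooth LPS also aggregates. Measurement on these transport proteins supplies the answer, though the evidence is thin: smooth LPS gives small, clustered shifts near 0.8 mg/mL where rough LPS can give none, even with detergent. Meaningful shifts may be only a few hundredths of a ppm and need not saturate.

I would not commit the year to Ra LPS. She should titrate all three constructs with purified smooth LPS in the same buffer, from 0.1 to 0.8 mg/mL and on towards 2 mg/mL if shifts are weak and intensities hold. If a construct fades broadly, she should keep it as a probable binder whose site is unmapped.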